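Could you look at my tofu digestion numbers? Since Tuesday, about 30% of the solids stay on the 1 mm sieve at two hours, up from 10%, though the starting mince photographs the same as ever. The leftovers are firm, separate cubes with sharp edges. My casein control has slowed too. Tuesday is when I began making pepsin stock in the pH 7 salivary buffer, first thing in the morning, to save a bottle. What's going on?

The pH 7 buffer is almost certainly killing your pepsin. It is irreversibly inactivated around neutral pH, so acidifying later won't restore it. That explains both the uneroded cubes and the slow casein.

Discard that stock. Dissolve fresh powder in cold water or 10 mM HCl just before use, keep it on ice, and add it only once the digest is at pH 3, or your usual gastric setting.

To confirm, run casein with pepsin prepared each way. If both are slow, check the pH during digestion, since tofu pushes it upwards, then assay the powder or open a new bottle. Repeat the runs made since Tuesday, as the enzyme dose in those is unknown.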